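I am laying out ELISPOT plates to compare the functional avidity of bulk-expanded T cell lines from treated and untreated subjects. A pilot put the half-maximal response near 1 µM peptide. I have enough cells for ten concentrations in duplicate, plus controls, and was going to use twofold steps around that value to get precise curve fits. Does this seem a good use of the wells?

That layout would measure the typical responder precisely, but your groups could differ in a small subset of very sensitive clones. Those cells barely shift the midpoint. They show up as a weak response that persists far below it.

Spread your ten doses over 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Use equally expanded lines with similar specific-cell frequencies, about 30,000 cells per well, and several peptide-free controls.

Decide now that each line's main result will be its lowest dose with at least double the background count before subtraction. Ask for about five spots above background and an unbroken run of positive higher doses too. Compare these values by Mann–Whitney test, counting lines positive at 10 pM as ties, and report EC50 second.

A bigger response stays detectable longer even at equal avidity. Therefore, believe a difference only if backgrounds match and the tail remains after normalizing to each line's maximum. Support for this approach is slim, so repeat several lines to see whether their tails reproduce.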